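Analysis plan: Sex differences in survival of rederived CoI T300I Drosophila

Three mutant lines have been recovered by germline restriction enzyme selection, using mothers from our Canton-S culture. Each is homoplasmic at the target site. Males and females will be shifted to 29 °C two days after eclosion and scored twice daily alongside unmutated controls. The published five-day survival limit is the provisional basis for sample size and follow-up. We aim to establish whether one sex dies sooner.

Survival of T300I flies depends on a second mitochondrial site: CoIII leucine 109 permits heat lethality, whereas the more common proline rescues it. Confirming CoI alone therefore cannot justify a five-day window. Before fixing sample size, we will compare each line's mtDNA coding region with the original mutant's. Lines homoplasmic for leucine will enter a survival pilot. Proline lines will be predicted to resemble controls and analyzed separately. If all carry proline, we will rederive the allele from the closest-matching leucine mothers, since backcrossing to males cannot change mtDNA.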